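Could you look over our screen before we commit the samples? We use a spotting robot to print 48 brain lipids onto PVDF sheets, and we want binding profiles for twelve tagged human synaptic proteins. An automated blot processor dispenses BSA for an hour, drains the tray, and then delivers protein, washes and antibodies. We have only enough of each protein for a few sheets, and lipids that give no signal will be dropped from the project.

Delete the processor's opening BSA cycle. Blocker that arrives first can suppress real binding, possibly by covering lipid head groups, so you could discard genuine partners. Instead, premix each protein at 1–5 µg/mL in fresh 3% BSA in PBS with 0.1% Tween 20, and dispense that onto the dry sheet. Rock for 1.5 hours at room temperature, then continue with washes and antibodies. Supporting evidence is limited, so first try a known binder under both programs, matching protein incubation time and exposure. Confirm new hits by liposome sedimentation.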